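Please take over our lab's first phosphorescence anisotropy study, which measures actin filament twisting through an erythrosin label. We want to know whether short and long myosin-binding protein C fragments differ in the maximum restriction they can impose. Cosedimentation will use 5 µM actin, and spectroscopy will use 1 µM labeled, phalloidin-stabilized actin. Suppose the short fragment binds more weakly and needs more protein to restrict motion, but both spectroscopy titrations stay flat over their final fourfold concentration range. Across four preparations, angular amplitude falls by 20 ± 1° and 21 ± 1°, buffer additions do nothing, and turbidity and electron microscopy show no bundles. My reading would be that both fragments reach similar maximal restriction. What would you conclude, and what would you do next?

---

Your reading depends on what each plateau represents, so I would trace what happens as fragment enters the cuvette. It meets 1 µM actin and divides between bound and free pools. The weaker, short fragment leaves more free, so equal additions give unequal occupancy. The same mixing ratio would also give different occupancy at the 5 µM actin used for cosedimentation. That would matter if you compared single concentrations or transferred bound fractions between assays. You are comparing plateaus, however, and a further fourfold increase changes neither, so insufficient short fragment is an unlikely explanation.

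Once bound, a fragment could bridge filaments, and bundles would restrict rotation regardless of any effect on twisting. Both turbidity and electron microscopy argue against that. Storage buffer comes along with each addition, but it does nothing alone. Unbound fragment accumulates too, but it carries no erythrosin, and any appreciable effect through viscosity should keep growing with concentration instead of levelling off.

The signal then comes from labeled, phalloidin-stabilized filaments. Phalloidin and labeling can alter actin's mechanics or affinity, but both fragments face the same material, and each reaches its plateau on it. This defines the system your conclusion applies to without undermining the comparison. The fragments might also cover different numbers of actin subunits at saturation, which would affect restriction per bound molecule, but your question concerns the maximum each can impose.

That leaves reductions of 20 ± 1° and 21 ± 1° across four preparations. The gap is about the size of the uncertainty and only a twentieth of the effect. A difference of a few degrees remains possible, while a large one is unlikely.

I would conclude with good confidence that the fragments impose similar maximal restriction under these conditions, with the short one needing more protein, consistent with its weaker binding. Next I would complete the cosedimentation as planned and write up both titrations, reporting the plateau difference with its confidence interval. No additional experiment is needed.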